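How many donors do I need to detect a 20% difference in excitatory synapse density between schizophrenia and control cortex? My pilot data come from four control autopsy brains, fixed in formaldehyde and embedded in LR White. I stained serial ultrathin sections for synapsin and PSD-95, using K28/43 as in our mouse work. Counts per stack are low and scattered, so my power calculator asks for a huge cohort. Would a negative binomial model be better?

Restain those pilot blocks with K28/77 before calculating anything, and try K28/74 and K28/37 alongside it. Although K28/43 works in mice, it loses nearly all specific labeling in resin-embedded autopsy cortex, where these siblings still work. Your mean and variance probably describe background, which no statistical model can repair.

Titrate on several donors, and choose the clone giving plentiful puncta that span consecutive sections beside synapsin, with few strays. Do check this yourself, because the autopsy evidence is limited and qualitative. Then estimate your sample size from the new counts.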